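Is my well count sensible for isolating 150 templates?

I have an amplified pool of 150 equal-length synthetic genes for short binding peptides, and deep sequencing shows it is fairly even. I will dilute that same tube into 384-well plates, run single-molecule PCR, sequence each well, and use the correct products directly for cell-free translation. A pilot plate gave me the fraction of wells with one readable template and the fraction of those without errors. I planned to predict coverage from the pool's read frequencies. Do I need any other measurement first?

Best answer: No, you have what you need. Amplicon frequencies become unreliable for this purpose when the DNA goes through ligation, transformation and plating before you sample it. Those steps can deplete some designs severely, and the forecast then has to come from the transformants. Your wells receive molecules straight from the tube you sequenced, so your counts already describe the population being sampled.

Go ahead with the ordinary calculation. Let p be a gene's share of the reads, u the fraction of all wells giving a single readable template, and q the fraction of those products that are correct. The chance of obtaining that gene at least once in N wells is 1 − (1 − u·p·q)^N. Average this over all 150 genes, raise N until you reach the coverage you want, and round up to whole plates.

Make sure the denominator of u includes empty and mixed wells, and keep the dilution you used for the pilot. As results arrive, count distinct correct genes and stop once you have enough.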